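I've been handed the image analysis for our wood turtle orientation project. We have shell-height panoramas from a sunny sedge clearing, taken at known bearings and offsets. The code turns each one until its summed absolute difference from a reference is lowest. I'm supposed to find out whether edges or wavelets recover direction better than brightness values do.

What would a win mean? Both encodings blank uniform sky, so they could win merely by escaping its brightness. I need pixels with the same advantage. I'll zero the sky in both images, leave the rest alone, and check that the horizon's contrast weakens. At 1°/px, that could carry pixels from around last to tying edges and passing wavelets, though I must verify it for sedges. Only beating that version counts. I'll also keep 0.5°/px copies, because any wavelet benefit should come from fine distant detail, which smoothing would lose.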